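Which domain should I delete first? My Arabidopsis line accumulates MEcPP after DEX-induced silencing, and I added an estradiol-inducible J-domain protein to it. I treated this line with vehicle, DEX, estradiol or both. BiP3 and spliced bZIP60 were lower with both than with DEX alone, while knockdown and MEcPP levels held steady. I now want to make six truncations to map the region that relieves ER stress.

Before cloning, establish that there is an activity to map. Estradiol can lower both of those markers in MEcPP-accumulating plants that have no XVE construct, leaving silencing and MEcPP intact. Your comparison adds hormone and protein together, so all six truncations could appear active simply because they all get estradiol.

Repeat the experiment with your original silencing line alongside, dropping the unstressed groups if space is short. Give everything DEX, and split each line between estradiol and its vehicle, applied after germination at matched doses and times.

For each replicate, subtract the marker's Ct from the reference Ct. Within each line, subtract the vehicle mean from the estradiol mean. Then subtract the parent's difference from the double line's difference. This is the protein's log2 effect, which you test as the genotype × estradiol interaction in a two-way ANOVA.

Make the truncations if its confidence interval supports an extra drop in the double line. Estradiol's suppression is only thinly documented, with no established dose dependence, so take its size from your own parental samples.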